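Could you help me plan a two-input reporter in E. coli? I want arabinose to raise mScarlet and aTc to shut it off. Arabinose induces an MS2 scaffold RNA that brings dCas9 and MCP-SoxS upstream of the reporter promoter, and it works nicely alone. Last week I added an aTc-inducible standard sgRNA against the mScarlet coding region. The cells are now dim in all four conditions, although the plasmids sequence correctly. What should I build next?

Rebuild the aTc guide with your activator's MS2 scaffold, keeping its spacer. Bound within mScarlet, it should still repress despite recruiting SoxS. Plain sgRNA seems to outcompete scaffold RNA for dCas9, so even a leaky trace could both displace your activator and silence the reporter. Use a tight promoter and moderate induction.

This doesn't happen in every lab's system, so repeat your four conditions with the new guide and a targetless version. Adding aTc should shut off only the targeted strain. If that strain alone stays dim with just arabinose, reduce leak further.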